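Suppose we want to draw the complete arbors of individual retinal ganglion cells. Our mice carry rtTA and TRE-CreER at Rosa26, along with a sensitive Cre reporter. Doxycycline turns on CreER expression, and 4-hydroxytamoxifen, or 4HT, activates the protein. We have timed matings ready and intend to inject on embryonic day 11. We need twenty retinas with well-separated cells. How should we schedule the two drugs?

Most of you would give doxycycline two days before the injection, since that is long enough to make a protein. But a Tet-responsive promoter left idle in the early embryo can lose its inducibility. Start after about E5 and you should expect few cells or none. Extra 4HT cannot help, because it needs CreER to act on.

So count from the plug and start doxycycline at E2–E4, before the female looks pregnant. Starting at conception allows some recombination without 4HT, which blurs your timing. Try 1 mg/mL in drinking water from E3 until a day after injection, treating that as a pilot recipe. Hold it fixed while you titrate one intraperitoneal dose of 4HT at E11. Include doxycycline-only litters for background, and litters given doxycycline from conception plus 4HT as positive controls.

Score retinas as blank, sparse (1–50 cells), or denser. Even good regimens leave about a third blank, so divide the number needed by your usable fraction. If half are usable, collect at least forty across several litters.

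Epigenetic silencing is the likely explanation, though it is inferred. In another tissue or locus, compare early and late starts first.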